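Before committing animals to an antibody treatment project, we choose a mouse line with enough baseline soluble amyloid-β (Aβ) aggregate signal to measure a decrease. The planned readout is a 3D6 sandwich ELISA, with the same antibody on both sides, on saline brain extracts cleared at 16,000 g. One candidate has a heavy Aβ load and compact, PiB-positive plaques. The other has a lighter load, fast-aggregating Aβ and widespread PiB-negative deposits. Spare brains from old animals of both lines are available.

The heavily loaded line looks like the safe choice, but it may give the smaller signal. Compact cores are mostly spun out, while diffuse deposits appear to shed fragments during homogenisation that 16,000 g leaves in the liquid. Fast aggregation can thus deplete small oligomers and still produce a very strong extract.

1. Decide which aggregates the project concerns. For maximum signal at 16,000 g, favour the line with diffuse deposits. For species that stay soluble at 100,000 g, favour the compact-plaque line. Plaque type and spin must be considered together because changing the spin can swap the winner.
2. Process the spare brains alike, since homogenisation probably governs how much deposit is released. Use beads, Tris-buffered saline at 1:5 and a one-hour spin at 16,000 g and 4 °C.
3. Keep half of each supernatant and centrifuge the rest at 100,000 g. Measure both across several dilutions. This check matters because the reversal rests on little evidence, its explanation is unconfirmed, and other lines or ages may differ.
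4. Call the two concentrations C16 and C100, and compute 1 − C100/C16. A value near one means that most of the planned readout is sedimentable material, so a later treatment effect could not be assigned to small oligomers.
5. In the fraction you have chosen, multiply the recovered volume by the dilution factor that reaches your target signal. Select the line on this figure, because plaque appearance cannot tell you the size of the advantage.
6. Where much of the signal sediments, keep samples mixed during dispensing and add no extra clearing spin. Verify agreement between first and last aliquots and recovery after freezing, so that handling losses are not mistaken for treatment effects. Validate prolonged storage separately.
7. Repeat the pilot if you change antibodies. Staining is an unreliable substitute, as mAb158 can miss diffuse deposits in sections while detecting aggregates in extracts.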